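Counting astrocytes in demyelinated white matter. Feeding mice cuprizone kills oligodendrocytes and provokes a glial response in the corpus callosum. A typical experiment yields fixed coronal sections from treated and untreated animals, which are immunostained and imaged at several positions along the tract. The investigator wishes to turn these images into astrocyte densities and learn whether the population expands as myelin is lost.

Every such count arises from two successive filters: an antibody labels some cells, and an observer or program scores them. Perfect scoring cannot restore cells lost at the first filter.

S100B illustrates the danger. Its compact signal is easy to score, and at the demyelinating midline it captures almost all GFAP-positive cells. Farther out in the same tract, a third or so may lack it, whether or not the animal received cuprizone. GFAP is consequently the better default for lateral lesions.

The evidence for this pattern is narrow, so establish coverage in your own tissue. Co-stain each group for both markers, SOX10 and DAPI, treating midline and lateral fields separately. After discarding SOX10-positive oligodendroglia, calculate:

Coverage = cells positive for the candidate marker / cells positive for either marker.

This is a ceiling, since doubly negative astrocytes are omitted. Select for high, comparable coverage across groups, and only then decide how to score. GFAP requires tracing signal around a nucleus into that cell's processes. Because its expression climbs with reactivity, an apparent expansion needs confirmation with an independent marker.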